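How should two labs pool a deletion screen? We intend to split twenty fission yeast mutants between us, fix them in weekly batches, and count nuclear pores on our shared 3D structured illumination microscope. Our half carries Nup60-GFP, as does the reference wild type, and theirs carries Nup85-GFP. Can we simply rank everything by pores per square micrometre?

That ranking could partly sort your mutants by tag. In this assay, counts differ reproducibly between strains with different tagged nucleoporins, for reasons still unresolved.

Put Nup60-GFP into all twenty, and grow, fix and image the matching wild type with every batch. Hold cell cycle stage and detection settings constant. Score each nucleus as (count ÷ surface area) ÷ that batch's mean control density. If retagging is impossible, give their half its own Nup85-GFP wild type and rank the halves separately.

Is this guaranteed to work? No. The normalization is workable, but hasn't been shown to beat raw densities, and a tag's offset might change in a mutant. Simulations also suggest you will miss roughly 10–30% of pores, with greater losses as density rises. Neither normalizing nor changing tags reliably cures that.

So check every hit against total nuclear fluorescence per area from unreconstructed images, and don't call it pore loss if only the count drops. Then retest your best hits with a second marker and its own wild type.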